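A fly geneticist naturally assumes that cells carrying the repressor Gal80 stay dark, so that only chosen clones glow. But with a common eye driver, the larval optic nerve glows anyway, and can pass for a clone's stray axon. Nobody knows why. What escapes suppression gets credited to the thing under study.

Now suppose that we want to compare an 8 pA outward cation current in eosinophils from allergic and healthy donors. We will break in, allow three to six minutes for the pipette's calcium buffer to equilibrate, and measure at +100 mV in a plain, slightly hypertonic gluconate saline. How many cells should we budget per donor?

Notice that any calculation would assume a silent background that nobody has measured. An incompletely silenced background adds to every observation, so averaging cannot remove it. Our bath stands where Gal80 stood, and anion current would be the glowing nerve, though they share only a pattern. We could overestimate the cation current, or attribute a donor difference to the wrong channel. And unlike a nerve, an overlapping current cannot be excluded by eye.

In neutrophils, dialysis turns on the swelling-activated anion current despite mild hypertonicity, and gluconate carries it. For eosinophils, that is a suspicion to test. Follow pilot cells for six minutes, then switch to chloride, matching free divalents and correcting junction potentials. If outward current rises, add 100 µM NPPB throughout, verify that it spares the cation current, and repeat the switch. Calculate your cell numbers from the variance of those blocked recordings.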